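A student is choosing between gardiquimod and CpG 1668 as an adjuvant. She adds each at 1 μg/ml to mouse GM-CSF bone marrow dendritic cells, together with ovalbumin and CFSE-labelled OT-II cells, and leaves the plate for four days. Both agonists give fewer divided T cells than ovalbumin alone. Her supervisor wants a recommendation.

**Why did division fall?**

Both agonists induce nitric oxide and prostaglandin E2, which suppress T cells.

**What should she run next?**

She should compare solvent, 40 μM L-NMMA, 10 μM indomethacin and both from setup, dividing responses by each arm's antigen-only value. Blocking nitric oxide synthase rescues little unless cyclooxygenase is also blocked.

**Does the highest rescued response win?**

It may not. Milder suppression and lower mediator levels without inhibitors may better predict expansion in mice. Evidence is thin, so she should check immunised mice around day eleven.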